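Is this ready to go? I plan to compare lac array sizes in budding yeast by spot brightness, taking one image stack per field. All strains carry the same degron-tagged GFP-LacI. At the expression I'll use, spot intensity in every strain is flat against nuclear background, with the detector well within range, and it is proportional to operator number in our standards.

Bleaching is what people usually query, but a single stack per field keeps it small and alike across strains.

Your setup does resemble a troublesome one, in which a slowly released protein is also rapidly destroyed. Losing molecules from their sites works like extra dissociation. At low concentrations, this probably explains why degron-tagged LacI gives far weaker spots than stable LacI at equal background, making a weak promoter the better choice there.

For that to matter, vacated sites must stay empty for an appreciable time. Your flat response shows that binding is saturated, so replacements arrive promptly and turnover should have little effect.

Go ahead with the strains you have. Keep the imaging settings identical, subtract local background from each integrated spot, and read the sizes from your standards, using cells at the same cell-cycle stage.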